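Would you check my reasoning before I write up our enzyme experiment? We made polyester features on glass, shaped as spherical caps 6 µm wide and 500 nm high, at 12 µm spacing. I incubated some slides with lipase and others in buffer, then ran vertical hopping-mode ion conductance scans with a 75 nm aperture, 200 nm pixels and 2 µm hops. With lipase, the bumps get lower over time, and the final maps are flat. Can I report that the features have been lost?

The usual approach is to read lost height as lost material, and its weakness is the assumption that any remaining feature would stop the pipette. That can fail for walls within a few degrees of vertical when the apex is no wider than the aperture and much smaller than a pixel. Such objects obstruct too little current and can be missed entirely.

Your caps, however, are 6 µm wide and only 500 nm high. Their steepest slope is 2 arctan(0.5/3), about 19° from horizontal, and each starts out thirty pixels across. They face the aperture and are readily detected, so your reading is sound. Keep the pipette vertical and proceed as follows.

1. Confirm from stage coordinates or alignment marks that every scan lies within the patterned area.
2. Fit a plane to the exposed glass and subtract it. Mask the cap positions during fitting so that levelling does not remove real height.
3. Measure the RMS noise on bare glass and choose one detection threshold for all slides, such as three times that noise.
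4. At each patterned position, subtract the surrounding glass level from the average of a few central pixels. Broadening by a pipette this small has little effect on these heights.
5. Average the measurements for each slide, including positions that now look flat. Plot those averages against incubation time, with uncertainty calculated across independent slides.
6. Compare lipase with buffer at matching times, so that changes caused by soaking alone are not attributed to the enzyme.
7. Report the first sampled time at which heights fall below your threshold, and state that threshold.

You can then say that the caps shrank until no raised material was detectable. If the buffer slides retain their caps, you can attribute the loss to the lipase treatment.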